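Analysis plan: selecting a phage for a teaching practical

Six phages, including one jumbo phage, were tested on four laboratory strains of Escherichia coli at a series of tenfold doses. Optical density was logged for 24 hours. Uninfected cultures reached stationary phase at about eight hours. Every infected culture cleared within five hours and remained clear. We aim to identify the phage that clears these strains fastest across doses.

Ending integration at stationary phase understates host range when some phages lyse only after that point. Here all lysis was complete hours earlier, so no activity will be missed, and our question concerns speed. We will therefore use the conventional virulence index.

At each dose, we will calculate 1 − (infected area/control area) from infection to the onset of the control's stationary phase. We will integrate these values against log10 of the phage-to-cell ratio and divide by the log range tested. Phages will be ranked by their mean index across strains.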